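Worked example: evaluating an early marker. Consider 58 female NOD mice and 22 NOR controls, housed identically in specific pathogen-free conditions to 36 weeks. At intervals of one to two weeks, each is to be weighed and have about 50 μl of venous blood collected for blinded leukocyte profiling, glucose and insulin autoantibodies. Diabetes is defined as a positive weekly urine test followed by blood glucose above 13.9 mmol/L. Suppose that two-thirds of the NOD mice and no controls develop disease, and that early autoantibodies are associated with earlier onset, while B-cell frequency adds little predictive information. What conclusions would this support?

NOD mice develop diabetes as T cells destroy their beta cells. Insulin autoantibodies reveal that autoimmune response while enough beta cells remain to keep glucose normal. Circulating B-cell frequency is a much blunter measure, because very few of those cells recognize islet antigens.

Since NOD incidence is sensitive to environment, could repeated bleeding have altered the outcome being predicted? A 20–25 g mouse has roughly 1.5–1.8 ml of blood, so each sample removes about 3%, which is readily replaced between visits. To create the association, sampling would have to hasten disease selectively in mice with early antibodies, yet all follow the same protocol. An incidence of two-thirds by 36 weeks is also ordinary for female NOD mice. The bleeding gives no reason to change the interpretation.

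The results therefore support early insulin autoantibodies as a marker of earlier onset in female NOD mice. That evidence comes from comparisons within the NOD group, with about 39 cases and the remaining 19 mice censored at 36 weeks. The NOR controls confirm that a related, resistant strain stays free of diabetes under the same handling.

B-cell frequency offers little extra prediction, although a cohort this size could miss a modest contribution. Neither finding establishes mechanism: the antibodies can mark beta-cell attack without causing it, and B cells can be important antigen presenters without their abundance in blood forecasting onset.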